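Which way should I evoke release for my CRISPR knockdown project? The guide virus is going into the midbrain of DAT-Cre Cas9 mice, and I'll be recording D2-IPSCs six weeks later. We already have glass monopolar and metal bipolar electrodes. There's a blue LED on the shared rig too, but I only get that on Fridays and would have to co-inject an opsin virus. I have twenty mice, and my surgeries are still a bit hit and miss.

I'd use electrical stimulation with the glass monopolar electrode. It works any day and doesn't depend on opsin expression, which would vary with your injections and could be mistaken for a knockdown effect.

Fill the pipette with ACSF, place it 50 to 100 µm from the cell, and start with five 0.5 ms pulses at 40 Hz once a minute. Block AMPA, NMDA, GABA-A and GABA-B receptors, and confirm some responses with sulpiride. Collect the same input-output series in every cell, since you're comparing across animals. Finishing with quinpirole helps separate reduced release from reduced receptor responsiveness.

The electrode also recruits norepinephrine axons, which your knockdown spares. Their share of the D2-IPSC is minor in controls but may be substantial in a small residual. If you need to quantify that residual, suppress them in both groups with the α2 agonist UK14,304 (1 µM, eight minutes) and compare the remaining amplitudes. Reverse with 1 µM idazoxan to exclude rundown.

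Switch to the bipolar during piloting if responses are too small, accepting a bigger artifact and less focal stimulation. The opsin is only worth it if you need to drive dopamine neurons selectively.

Surgery is your larger risk. Practice with dye in spare animals, and get the recordings working in uninjected mice. Then use two or three of the twenty to check coverage and knockdown, and split the rest between target and control guides, recording blind. Use a fluorescently tagged guide virus and set a coverage criterion beforehand. If your gene affects release, unedited neighbors can still supply dopamine, so a labeled cell in a poorly transduced field may look normal.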